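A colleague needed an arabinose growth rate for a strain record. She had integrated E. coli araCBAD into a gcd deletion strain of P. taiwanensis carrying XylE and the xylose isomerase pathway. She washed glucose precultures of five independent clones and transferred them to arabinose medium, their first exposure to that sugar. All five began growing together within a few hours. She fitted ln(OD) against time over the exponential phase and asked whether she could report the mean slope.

Late, uneven takeoff often means that a growth curve describes selected mutants. In this background, E. coli araE can cause that pattern even in single copy under its native promoter, and such lags call for finding a harmful component before adding transport or expression. Her clones, however, started promptly and together, as expected with araCBAD alone. The slopes therefore describe the strain she built. She should report their mean and spread, with lag listed separately. Experience varies among laboratories, so anyone using another host should check its curves too.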